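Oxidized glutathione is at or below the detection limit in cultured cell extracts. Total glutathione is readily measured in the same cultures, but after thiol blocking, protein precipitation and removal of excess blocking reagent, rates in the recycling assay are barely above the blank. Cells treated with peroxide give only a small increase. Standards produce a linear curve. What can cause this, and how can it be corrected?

The weak peroxide response makes carryover of blocking reagent the first suspect, although resting GSSG is often below 1% of total glutathione. To distinguish the causes, spike a finished extract with GSSG and compare the added rate with the same spike in buffer.

- Poor recovery means the reductase is inhibited. Remove residual NEM with at least three five-volume extractions in 1-octanol, keeping the lower layer, and confirm that the reaction pH is near 7.5. Octanol barely dissolves in water, whereas dichloromethane, chloroform or ethyl acetate carryover can itself cost half the rate or more when extract makes up much of the reaction. Repeat the spike to confirm the fix.
- Good recovery suggests too little material. Extract 2 to 5 million cells in about 100 µL, read for 10 to 15 minutes, and use identically processed standards down to about 0.05 µM.
- Good recovery of that spike, but loss of one added at lysis, indicates losses during preparation. Check the cleanup fractions and dilution factors.

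The peroxide control may also be misleading, because cells reduce or export GSSG within minutes and pyruvate in the medium destroys peroxide. Try 0.5 mM diamide for 5 to 10 minutes in pyruvate-free buffer. Then aspirate and immediately add 5 to 10 mM NEM in PBS, without trypsinizing or washing first, since GSSG is reduced again during handling.

If spikes recover and diamide gives a large rise, the assay works and resting GSSG is simply low. Report it as below the quantification limit, or use LC-MS/MS.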